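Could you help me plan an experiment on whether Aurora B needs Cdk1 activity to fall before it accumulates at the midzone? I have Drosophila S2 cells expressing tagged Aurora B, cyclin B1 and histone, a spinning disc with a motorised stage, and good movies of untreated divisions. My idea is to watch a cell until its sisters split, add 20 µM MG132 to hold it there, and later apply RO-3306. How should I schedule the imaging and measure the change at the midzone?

Change the MG132 timing first, or you will have no arrested cells to release. The drug must take hold after enough securin has been destroyed for separation, but while some cyclin B remains. In S2 cells it needs roughly 30–60 minutes to act, so a cell treated as its sisters split simply finishes mitosis. You cannot forecast onset that far ahead, so treat many cells and choose afterwards.

1. In drug-free medium, save the positions of many metaphase cells, without favouring those that look ready to separate.
2. Take one baseline round, and continue at about five minutes per round.
3. Add MG132 to 20 µM straight after the baseline. Note the time and leave it in.
4. Follow all positions for at least an hour. Expect the earliest cells to exit normally.
5. Keep cells that begin anaphase about 30–60 minutes after dosing. Those still in metaphase later will probably remain stuck.
6. Verify that their chromatids stay apart and condensed, without nuclear reformation, well after untreated cells would have exited. Cyclin B1 should persist, especially at centrosomes.
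7. After 30–60 minutes of arrest, switch to faster imaging and add RO-3306 to 10 µM. Exit should begin almost immediately. Give a parallel arrested dish solvent alone, and allow over two hours from MG132 addition for each session.
8. Measure background-subtracted Aurora B at the midzone and on chromosomes, before and after release.

Review each whole movie before measuring. Arrested cells often return to a metaphase-like arrangement, and midzone measurements apply only before that happens. Compare with your untreated divisions too, because the arrest is an anaphase-like state with persistent Cdk1 activity.

The window rests on few cells at one dose, and the yield is unknown. Confirm it in your first session by plotting each cell's fate against the time from dosing to onset.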